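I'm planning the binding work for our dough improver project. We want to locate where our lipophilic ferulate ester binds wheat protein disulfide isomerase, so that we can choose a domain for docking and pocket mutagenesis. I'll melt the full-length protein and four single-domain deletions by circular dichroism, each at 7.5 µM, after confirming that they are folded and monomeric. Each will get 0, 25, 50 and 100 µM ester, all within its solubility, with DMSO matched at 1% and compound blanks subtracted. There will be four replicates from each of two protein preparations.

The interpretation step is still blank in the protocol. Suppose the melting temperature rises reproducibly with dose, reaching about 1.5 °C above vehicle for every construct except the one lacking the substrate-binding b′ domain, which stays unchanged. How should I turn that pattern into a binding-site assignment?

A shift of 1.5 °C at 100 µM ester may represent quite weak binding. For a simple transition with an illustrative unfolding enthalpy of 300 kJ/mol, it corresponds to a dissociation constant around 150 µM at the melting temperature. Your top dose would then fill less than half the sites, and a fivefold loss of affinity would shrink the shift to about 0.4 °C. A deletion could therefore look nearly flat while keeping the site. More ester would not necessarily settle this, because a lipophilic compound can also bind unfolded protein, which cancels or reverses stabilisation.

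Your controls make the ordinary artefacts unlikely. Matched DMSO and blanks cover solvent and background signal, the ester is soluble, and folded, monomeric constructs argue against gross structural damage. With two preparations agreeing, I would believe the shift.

What I doubt is that it needs a particular site. My affinity estimate assumed one, but several weaker contacts could add up to the same stabilisation and also increase with dose. The hydrophobic substrate-binding surface of b′ is just where a lipophilic ester would stick indiscriminately. Deleting it could therefore erase the shift whether or not the ester has a defined pocket.

To tell these apart, require an independent titration, such as surface plasmon resonance up to the solubility limit, to reach a plateau consistent with about one ester per protein. Including the b′ deletion will show whether its flat melt hides weaker binding. Also melt all five constructs with CHAPS at the same concentrations as the ester. Detergent shifts differ in size and direction among proteins and labs, so check whether yours gives the same pattern.

For now, I would write that stabilisation depends on b′ and that no site is assigned. Choose that domain for docking only if binding saturates with sensible stoichiometry and the construct comparison agrees.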